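A plant biochemist who sees an immunoblot band vanish with reductant will naturally assume a disulfide-linked complex. Near 50 kDa in leaf extracts, however, the band may be nonspecific signal, probably on the plentiful large subunit of Rubisco. Why omitting reductant strengthens it is unknown.

Users of nanodiscs, patches of membrane held by a protein belt, meet a related ambiguity. A disc holding two channels can leave a sizing column alongside a smaller disc holding one, probably because the added protein pushes out lipid. Neither apparent size establishes what is present.

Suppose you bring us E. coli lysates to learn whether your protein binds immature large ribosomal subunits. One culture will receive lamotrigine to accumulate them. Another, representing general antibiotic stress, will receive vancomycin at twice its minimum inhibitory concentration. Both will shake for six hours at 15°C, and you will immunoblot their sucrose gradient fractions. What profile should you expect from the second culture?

Here too, a place in a separation stands in for an identity, although several species may end up there. You might expect only 30S, 50S and 70S peaks, since vancomycin acts on the wall. Be prepared for another near 40S, where large-subunit precursors also run. This rests on limited observation, so we cannot predict its height, and lysis is only a possible explanation. Like the leaf band, it arrives with a treatment and looks meaningful. Like the two discs, it and a precursor could travel together with different contents. You might wrongly decide that any stress stalls assembly, or that a protein found there must bind precursors.

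Do not treat the vancomycin culture as a clean blank. Send us vehicle samples too, and add harvests at about five minutes and one hour, labeled with [14C]-uridine from the moment of dosing. If vancomycin develops the peak, use the earlier times. Before describing your protein's fraction as precursor, show that the particle forms early, carries immature 23S rRNA and assembly factors such as DeaD, and matures after washout during a three-hour chase with 1000-fold unlabeled uridine.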